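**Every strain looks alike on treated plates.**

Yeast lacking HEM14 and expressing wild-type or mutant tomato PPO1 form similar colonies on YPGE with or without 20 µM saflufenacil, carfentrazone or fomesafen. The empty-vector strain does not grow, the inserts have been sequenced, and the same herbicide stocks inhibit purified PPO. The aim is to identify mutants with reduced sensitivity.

Inhibiting PPO inside yeast can require 200–600 times the enzyme IC50, and the most effective pH differs among herbicides. Uniform growth therefore does not establish resistance, and raising every dose on a single medium may not fix it.

**Reset the conditions.** Prepare pH 3 and pH 6 agar, acidifying only after it is autoclaved and cooled. Saflufenacil favors pH 3, starting at 500 µM. Carfentrazone loses activity there, so begin with 100 µM at pH 6. Look for precipitation.

**Verify them with wild type.** These values are not proven optima. Bracket them in twofold steps on both media, and adopt the combination that almost prevents growth for each compound.

**Repeat the comparison.** Use roughly four biological replicates, reading each strain against an untreated plate of equal pH and DMSO content.

**Change assays if wild type persists.** Fomesafen can be inactive on yeast even at 500 µM at either pH. Poor uptake, efflux and metabolism are all unconfirmed possibilities. Assess such compounds with isolated enzyme or whole plants.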